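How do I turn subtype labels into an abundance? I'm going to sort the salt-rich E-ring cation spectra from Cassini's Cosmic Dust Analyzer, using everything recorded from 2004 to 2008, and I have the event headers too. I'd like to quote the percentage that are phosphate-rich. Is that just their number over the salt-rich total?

That gives one of two figures you need. Recognized phosphate-rich spectra are concentrated among recordings triggered by the impact charge, whereas most salt-rich recordings were triggered by arriving ions. Your percentage will therefore be little more than a third of the impact-only one.

Read the trigger mode from the headers. Divide the impact-triggered phosphate-rich count by N, the impact-triggered salt-rich count, to get p, with standard error √[p(1−p)/N]. This narrower estimate hasn't been proven more accurate, so quote it beside your whole-class percentage and draw the conclusions that both support.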